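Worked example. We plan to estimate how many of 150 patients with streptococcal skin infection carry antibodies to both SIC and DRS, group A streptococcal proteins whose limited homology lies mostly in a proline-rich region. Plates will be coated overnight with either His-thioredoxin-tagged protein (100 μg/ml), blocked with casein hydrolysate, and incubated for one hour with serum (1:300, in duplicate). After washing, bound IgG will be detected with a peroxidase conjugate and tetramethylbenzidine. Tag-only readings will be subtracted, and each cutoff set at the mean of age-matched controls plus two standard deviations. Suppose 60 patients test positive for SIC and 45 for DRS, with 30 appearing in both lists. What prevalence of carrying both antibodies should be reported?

The colour in each well reflects IgG that stays bound to anything in the coating, so it is worth asking what else could put a patient on both lists. Antibody to the shared tag could, as could generally sticky serum. However, your tag-only subtraction removes most of that, and the control cutoffs allow for ordinary background. A false-positive rate of roughly 2 to 5% would add at most about four to eight double positives, even if the errors coincided completely, which is well short of 30.

The more specific concern is one antibody population recognising the proline-rich region of both proteins. If that happened routinely, positivity for one would nearly always bring positivity for the other. Instead, you have 30 patients with SIC alone, 15 with DRS alone, 30 with both and 75 with neither. Independent responses would already give 18 double positives, and the extra 12 are unsurprising when patients differ in cumulative streptococcal exposure and responsiveness. The counts cannot exclude cross-reaction in some sera. For it to explain most of the overlap, though, antibodies to a limited, imperfectly shared region would have to clear the other protein's cutoff at 1:300 in many patients. With largely different sequences supplying the remaining epitopes, I think that is the less likely explanation.

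Report 30 of 150, or 20% (95% confidence interval roughly 14 to 27%), as seropositive for both SIC and DRS, alongside 40% for SIC and 30% for DRS. Nothing here justifies a downward correction. If you later want to demonstrate that the antibodies are separate populations, preincubate double-positive sera with each soluble protein, which should block binding to itself while largely sparing binding to the other.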